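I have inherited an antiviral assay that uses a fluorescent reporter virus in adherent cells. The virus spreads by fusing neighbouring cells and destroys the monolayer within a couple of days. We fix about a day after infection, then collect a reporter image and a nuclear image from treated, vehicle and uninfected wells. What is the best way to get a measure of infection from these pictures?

Let the nuclear image supply its own evidence of infection. A dying syncytium can lose its reporter signal while its nuclei stay in place, so fluorescence alone misses it. Suppose half the cells in a vehicle well are infected, but half of those have faded. That well would look no worse than a treated well with a quarter infected, all glowing.

First, segment the nuclei, clumps included, and link close neighbours into clusters. Set distance and size limits that retrieve syncytia you have labelled yourself while finding next to none in uninfected wells of equal density. Next, threshold the reporter channel against uninfected wells. Report syncytium number and area, reporter area and cell number side by side. If you need one figure, divide the nuclei lying in a cluster, a fluorescent region or both by all nuclei.

Support for this rests on one virus and cell line, so check how many of your syncytia are dark. If they are rare, clustering will add little. Use a time course to place future fixation no later than peak fluorescence.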